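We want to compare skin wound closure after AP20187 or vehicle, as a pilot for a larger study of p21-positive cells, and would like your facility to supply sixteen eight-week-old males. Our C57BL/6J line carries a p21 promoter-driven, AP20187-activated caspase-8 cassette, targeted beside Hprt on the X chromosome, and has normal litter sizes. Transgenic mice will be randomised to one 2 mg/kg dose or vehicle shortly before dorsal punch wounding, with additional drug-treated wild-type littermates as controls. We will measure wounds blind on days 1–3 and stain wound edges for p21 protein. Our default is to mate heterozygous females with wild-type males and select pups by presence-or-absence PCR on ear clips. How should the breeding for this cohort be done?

The cassette is on the X, so I'll start with who inherits it. A heterozygous mother passes it to half her sons, and the rest are wild-type littermates. X inactivation would make heterozygous females mosaic and leave some p21-positive cells unkillable, but these animals are males with one active X. Transgenic fathers would give no transgenic sons from wild-type mothers, and homozygous mothers would give no wild-type brothers.

Could the insertion do something by itself? It might disturb Hprt, or the caspase might have some activity without drug. Normal litter sizes argue against substantial prenatal loss, and both randomised arms carry the same insertion. AP20187 might affect healing independently of the cassette, but the drug-treated wild types are there to check that, and every group receives the solvent.

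The ear clip needs a thought, because it is itself a wound and can induce p21. If taken around weaning, though, it precedes the experiment by five weeks, lies far from the dorsal site and heals with no dimeriser present. Every mouse gets one, so it cannot bias the comparison. Presence-or-absence PCR cannot distinguish one copy from two, but a positive male must be hemizygous, and a positive daughter of a wild-type father must be heterozygous. That is all I need to know.

That leaves numbers. I expect a quarter of pups to be transgenic males. Reading the request as sixteen transgenics plus controls, I need about 64 pups on average, and around 80 gives a reasonable margin. At six or seven weaned per litter, that means about twelve litters, which should also supply ample wild-type brothers.

I'll use the default as proposed, mating heterozygous females with wild-type C57BL/6J males to produce about twelve closely timed litters and selecting males by ear-clip PCR.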